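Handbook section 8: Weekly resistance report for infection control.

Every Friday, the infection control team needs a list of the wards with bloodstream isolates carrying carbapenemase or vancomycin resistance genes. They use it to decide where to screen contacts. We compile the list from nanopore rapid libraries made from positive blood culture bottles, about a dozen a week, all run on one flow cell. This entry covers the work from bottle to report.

1. Extract 1–1.5 mL of broth with the QIAamp BiOstic Bacteremia kit within a day of flagging. Its inhibitor removal helps deliver clean DNA.
2. Never add a preliminary spin, wash or selective lysis as routine. Most of the DNA is microbial already, so removing human cells gains only about 1.6-fold, while an impure preparation can cost the entire week's report.
3. Read both absorbance ratios, since A260/280 alone misses bad extracts. If A260/230 is under 2.2 or A260/280 under 1.8, purify with 1.8× AMPure XP beads and reread.
4. Withhold anything still failing, because every patient's library uses the same pores. List those patients as untested.
5. Barcode 200 ng per sample, sequence, and drop human reads computationally, which puts no pores at risk.
6. Reach 25× coverage (organism bases divided by genome size) before writing "not detected", because shallow data can hide a gene and misdirect screening. Confirm susceptibility phenotypically.

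These cutoffs have a narrow evidence base, so recheck pore survival and human fraction whenever bottle type or chemistry changes.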